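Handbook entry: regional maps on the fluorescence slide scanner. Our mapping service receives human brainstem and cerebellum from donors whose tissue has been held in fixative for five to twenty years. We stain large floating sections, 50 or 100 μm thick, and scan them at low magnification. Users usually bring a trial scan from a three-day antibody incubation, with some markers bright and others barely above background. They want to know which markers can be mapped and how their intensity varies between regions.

A scanner blends light from different depths, so a section labeled only at its faces can resemble one with little antigen. Do not reject a dim marker on the trial scan. Further rounds of fresh primary often recover it without retrieval or clearing.

1. **Reserve eleven days and adjacent sections.** Assign them to one, two or three rounds. Include the longest-stored case as a demanding test, and no-primary controls to measure background.
2. **Irradiate before staining.** Leave sections in phosphate-buffered saline under a culture hood's ultraviolet lamp for 18–24 hours. This reduces the autofluorescence that the scanner collects along with weak labeling.
3. **Permeabilize and block.** Use 0.3% Triton X-100 for 30 minutes to improve access, then add 2% horse serum for two hours to limit nonspecific binding.
4. **Apply primary in blocking solution.** Shake for 72 hours at 4 °C. A routine 1:200–1:250 dilution can serve even for difficult markers.
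5. **Replace it with fresh primary for another 72 hours.** This step matters most. Begin with two rounds altogether for 50 μm and three for 100 μm. Renewal supplies both antibody and time, addressing possible depletion and slow diffusion.
6. **Wash and add secondary for two hours at room temperature.** Repeat with a fresh batch at 100 μm, because the secondary must also reach the center.
7. **Validate on a confocal before scanning.** Hold settings constant and graph background-subtracted signal by depth. A dim core points to poor penetration, whereas progressive dimming away from the lens points to optics.
8. **Standardize the schedule.** Use the fewest rounds giving uniform depth labeling and correct morphology. After three unsuccessful rounds, try a different antibody to that protein.

Validation is essential because the evidence is chiefly qualitative, mostly concerns 50 μm sections and stops at 100 μm. Stronger antibody or one equally long soak might also work.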